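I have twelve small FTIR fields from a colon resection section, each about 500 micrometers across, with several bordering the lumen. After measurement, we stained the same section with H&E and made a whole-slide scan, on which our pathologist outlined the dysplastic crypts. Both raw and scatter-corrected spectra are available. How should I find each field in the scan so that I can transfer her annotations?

Use restricted mutual information as your search score. Ordinary mutual information (MI) ignores what labels mean, so a mucosal cluster that falls consistently on glass improves the match. A window straddling the wrong edge can then beat the true site. Making glass its own class does not prevent this, so the score must also charge for the mismatch.

First, mark background on both sides. Threshold integrated absorbance in the raw spectra, as correction makes empty pixels resemble tissue. For H&E, subtract the glass color in optical density space and select near-white pixels. At a common pixel size, run k-means on the remainder with eight infrared and ten stain clusters.

For every placement, compute MI over all labels, background included, and maximize:

RMI = MI + m·log(1−α) + b·log(1 + αm/b).

Here m is the fraction of pixels empty in exactly one image, and b is the fraction empty in both. Begin with α = 0.25, keep one logarithm base, and omit the final term if b = 0. Tissue clusters remain free to pair in any way.

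Before transferring annotations, check that crypts overlap, m is small, and each location holds for α from 0.2 to 0.4 and other cluster counts.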